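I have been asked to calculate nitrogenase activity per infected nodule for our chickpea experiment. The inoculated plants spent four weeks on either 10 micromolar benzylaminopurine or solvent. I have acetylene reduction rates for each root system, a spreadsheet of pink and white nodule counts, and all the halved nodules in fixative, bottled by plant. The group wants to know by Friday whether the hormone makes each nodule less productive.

My denominator needs attention first. Cytokinin-treated chickpea can carry mature pseudonodules that are pink and have peripheral vasculature yet hold no rhizobia. If they made up half the pink count, I would halve the apparent activity per nodule.

I will cut central sections from the stored material of both colours and stain them in 0.05% toluidine blue, pH 4.4. Only structures whose large central cells have dark purple contents will qualify, and I will ignore wall staining. Then I can divide each plant's rate by its number of structures with infected cells.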